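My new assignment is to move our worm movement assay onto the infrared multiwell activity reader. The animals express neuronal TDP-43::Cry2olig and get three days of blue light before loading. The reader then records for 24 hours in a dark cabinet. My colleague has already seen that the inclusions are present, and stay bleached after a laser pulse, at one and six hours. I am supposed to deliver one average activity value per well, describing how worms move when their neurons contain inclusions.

First I must measure how long inclusions survive inside that cabinet, because this decides which hours I can average. I'll pull separate sibling plates at loading and 1, 6, 12, 16 and 24 hours later, never reusing worms exposed to blue imaging light. After counting along 20 micrometers of neurite, I'll take the induced mean minus the age-matched uninduced mean and express it as a fraction of its initial value. Only hours with a fraction near one go into my average.

Averaging the whole run would probably blend two states. Inclusions that stay bleached at six hours can still disperse at about twelve, and the signal eventually becomes largely nuclear. Bleaching only probes exchange during the movie. Not every lab sees the same course, which is another reason to get our own curve.

Provisionally, I'll load immediately and use the first six hours. I'll label overnight readings as recovery, remembering that damage can outlast inclusions. Each run also needs uninduced fusion worms and illuminated Cry2olig-only worms, since both can have movement defects.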